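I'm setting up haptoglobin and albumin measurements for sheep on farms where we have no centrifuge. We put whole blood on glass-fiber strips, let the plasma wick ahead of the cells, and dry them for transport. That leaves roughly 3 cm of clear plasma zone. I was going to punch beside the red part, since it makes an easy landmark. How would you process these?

Measure from that landmark, but throw away the first 5 mm and elute the following 15 mm in one piece. Your intended spot could overstate protein nearly twofold relative to the remaining zone, which shows only a mild decline. This guidance comes from sparse human data, so check it in sheep by comparing raw yield per area in 5 mm steps, on triplicate strips from at least two animals.

When replicates differ by a common factor across proteins, divide each result by (its strip's total protein / the mean total across strips). Preserve unadjusted results too, because sheep really do differ in total protein.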